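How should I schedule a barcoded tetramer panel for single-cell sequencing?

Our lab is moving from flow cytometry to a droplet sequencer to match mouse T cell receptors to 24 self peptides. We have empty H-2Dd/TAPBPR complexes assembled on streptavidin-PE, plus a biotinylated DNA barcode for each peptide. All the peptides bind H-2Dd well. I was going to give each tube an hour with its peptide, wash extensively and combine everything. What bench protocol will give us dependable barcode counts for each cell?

Best answer: A barcode count identifies a T cell's specificity only if the tetramer carries its assigned peptide, and H-2Dd held by TAPBPR acquires that peptide slowly. The chaperone widens the groove and weakens peptide binding about a hundredfold. After an hour, some remains attached even with excellent binders, and no amount of filtering removes the bound fraction.

Expect such material to need roughly 2.5 times the concentration for half-maximal staining. Leftover TAPBPR also catalyses exchange, so peptides could end up under the wrong barcodes after pooling. The long incubation and the gel below matter most.

1. Attach each barcode to its own tetramer aliquot.
2. Add peptide at ten times the molar concentration of MHC monomer and leave it overnight at 4 °C. Do not count on extra peptide or warmth to replace the wait.
3. Add a tenfold molar excess of biotin for one hour at room temperature to fill unused streptavidin sites.
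4. Wash each aliquot on its own 100 kDa spin filter with about 1,000 volumes of PBS.
5. Examine the retained protein by SDS-PAGE next to an aliquot given no peptide. Heavy chain, β2-microglobulin, streptavidin and PE belong there, but TAPBPR, at about 45–50 kDa, should appear only in the control. Wherever it persists, confirm peptide binding, extend loading and wash again.
6. Combine only the TAPBPR-free preparations. Keep them at 4 °C and use them within three weeks.
7. Where you have cognate cells, titrate against refolded and irrelevant-peptide tetramers. One saturating dose can conceal poor loading.

Even properly exchanged H-2Dd may have an EC50 two to three times that of refolded material, while staining well at 1 µg/mL. The evidence on timing comes from a single peptide, so check all 24 on gels. If TAPBPR keeps binding loaded molecules, consider the M228T α3 variant, and validate its staining first.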